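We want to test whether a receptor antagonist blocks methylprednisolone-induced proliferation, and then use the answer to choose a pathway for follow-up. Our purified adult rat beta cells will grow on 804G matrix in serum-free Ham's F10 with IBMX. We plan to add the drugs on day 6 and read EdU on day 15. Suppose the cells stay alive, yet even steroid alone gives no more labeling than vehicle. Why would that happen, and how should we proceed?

That is the result to expect from your schedule. In these conditions, methylprednisolone increases DNA synthesis when it is started at seeding or on day 3. Started on day 6, it does not, even over nine days and even though the cells are viable.

The reason has not been identified. The cells might lose something specific to steroid responses, or they might settle into a deeper general quiescence, but neither idea has been tested. Dosing early works without your having to know.

This matters for your pathway decision because an antagonist cannot be shown to block a response that is absent. Low labeling in the combination wells would be no evidence of inhibition. Rearrange the experiment like this.

1. Let the cells attach overnight and take a live count on day 1.
2. That same day, begin four conditions: vehicle, 1 µM methylprednisolone, antagonist alone, and both drugs together.
3. Renew the medium and all additions every 72 hours.
4. Apply 10 µM EdU on days 12–15. Steroid given without interruption is still stimulating DNA synthesis then.
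5. Count live cells on day 15 before fixing. Steroid alone should give approximately 1.5-fold expansion.

If something forces you to begin after day 3, run a pilot on one divided preparation. Start 1 µM steroid on day 1 or on the proposed day, treat each set for six days, and add EdU for the last three, with same-age vehicle controls. Matching responses clear that date for the steroid. A reduced or absent late response tells you to start early, without telling you the mechanism. If both sets fail, check your cells, dose and EdU detection.

In the main experiment, first confirm that steroid alone exceeds vehicle. Then compare the combination with steroid alone, using the antagonist-only wells and live counts to watch for toxicity, and base your pathway choice on that comparison.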